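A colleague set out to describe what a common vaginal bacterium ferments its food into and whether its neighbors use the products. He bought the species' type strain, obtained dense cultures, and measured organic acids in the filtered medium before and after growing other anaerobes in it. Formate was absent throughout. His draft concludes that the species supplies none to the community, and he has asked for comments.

A secretion profile belongs to the strain that was grown, and even a thriving type strain can lack a pathway typical of its species. In Gardnerella vaginalis, type strain ATCC 14018 makes no detectable formate, and its pyruvate formate-lyase gene ends prematurely, although causation remains unproven. UPII 315-A and related species secrete formate, which an Eggerthella-like anaerobe can use. The draft's conclusion therefore goes beyond its evidence.

I would ask him to compare the genes for pyruvate formate-lyase and its activating enzyme across the species, then examine his own strain's copies for early stops, frameshifts and truncations. A homology hit will not settle this, because broken genes still match.

Next, he should grow an intact, correctly identified candidate beside his original strain, anaerobically and in triplicate, for about 48 hours. He should measure formate and subtract matched uninoculated medium. If the candidate secretes it, the feeding experiment needs repeating with that donor and a recipient encoding formate dehydrogenase. Being the type strain counts only as a tiebreaker once function is established.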